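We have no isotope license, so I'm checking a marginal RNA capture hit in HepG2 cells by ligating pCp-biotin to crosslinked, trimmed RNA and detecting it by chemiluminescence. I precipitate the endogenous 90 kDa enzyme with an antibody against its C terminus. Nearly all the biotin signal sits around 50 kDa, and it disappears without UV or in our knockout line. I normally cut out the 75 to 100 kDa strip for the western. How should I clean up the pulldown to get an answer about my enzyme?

Hold off on the cleanup, because that signal may come from a scarce form of your enzyme, which your strip would exclude.

1. Keep the membrane whole and probe it for the enzyme at several exposures. Use a secondary reagent that ignores denatured IgG, since heavy chain also runs near 50 kDa. Look for a band that aligns with the biotin and is missing from the knockout. Without one, a partner remains possible.

2. For every enzyme species, calculate net biotin signal divided by that species' antibody signal. Avoid saturation, and check that no signal carries over between detections.

3. Treat a 50 kDa match as a possible fragment made after lysis, even if unirradiated samples contain it. Let lysate stand with and without protease inhibitors, and compare it with cells lysed directly in hot SDS. Growth over time or suppression by inhibitors points to cleavage in the extract. Claim a binding subpopulation only after ruling that out.

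4. Leave the verdict on the 90 kDa form open. Biotin signal depends on ligation efficiency too, and intact protein might shield its RNA from the ligase.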